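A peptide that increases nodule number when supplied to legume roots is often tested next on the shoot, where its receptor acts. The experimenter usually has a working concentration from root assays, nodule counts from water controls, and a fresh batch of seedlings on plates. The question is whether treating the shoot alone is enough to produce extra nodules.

Most people first reuse the root concentration, but this can reverse the response, probably because shoot delivery bypasses the root endodermis.

1. Compare water with each tenfold dose from 1 pM to 1 µM, since every system needs its own curve.

2. Include 10 nM as the positive control for SymCEP7 on Medicago petioles. Expect promotion from 10 pM to 10 nM, nothing detectable at 100 nM, and fewer, later nodules at 1 µM.

3. Start shoots by inoculation, as a day later appears too late. Start roots at least 48 hours ahead, because uptake is slow.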